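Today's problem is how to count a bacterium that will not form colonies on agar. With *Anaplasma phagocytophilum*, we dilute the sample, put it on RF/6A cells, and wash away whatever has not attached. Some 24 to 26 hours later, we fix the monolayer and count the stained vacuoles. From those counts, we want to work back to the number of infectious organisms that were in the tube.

Add chloramphenicol to 105 µM at sixteen hours, and leave it there until you fix. By then the vacuoles are countable, but about two hours later they would begin releasing their bacteria. Original vacuoles would disappear, little secondary ones would arise, and by twenty-six hours you would be undercounting something like fourfold. The bacteria must make protein to get out, so the drug holds them in place and preserves a single round of infection. Please do not skip it and multiply by four, because that number is only a rough guide.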